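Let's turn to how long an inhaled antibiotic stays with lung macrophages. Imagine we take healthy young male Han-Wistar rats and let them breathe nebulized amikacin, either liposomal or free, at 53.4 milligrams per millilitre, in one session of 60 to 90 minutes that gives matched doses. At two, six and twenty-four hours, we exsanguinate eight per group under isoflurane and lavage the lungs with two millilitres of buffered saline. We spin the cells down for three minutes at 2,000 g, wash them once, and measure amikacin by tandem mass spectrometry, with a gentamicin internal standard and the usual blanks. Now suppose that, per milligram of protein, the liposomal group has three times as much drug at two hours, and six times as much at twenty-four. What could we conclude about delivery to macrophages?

The measurement is total amikacin in an unsorted pellet, so the first question is which cells it contains. Lavage cells from healthy young rats are typically over 90% macrophages. A single exposure is unlikely to recruit enough neutrophils, or shed enough epithelium, to create a three- to sixfold difference, and exsanguination limits blood contamination.

Extracellular liposomes might also sediment with the cells. To explain the whole difference, they would have to supply two-thirds of the pellet's drug at two hours and five-sixths at twenty-four. Vesicles a few hundred nanometres across travel only roughly a millimetre or two in this spin, so the spin and wash should remove nearly all of them. Aggregates or surface-bound vesicles could inflate the early value somewhat, but are unlikely to dominate after hours of phagocytosis.

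The reasonable conclusion is that liposomes deliver more amikacin to lavageable alveolar macrophages at matched doses, and that the advantage lasts at least a day. The widening ratio could reflect continued uptake from liposomes lingering in the airways, slower loss from cells, or both, so it does not give an intracellular half-life. The assay also counts encapsulated and released drug together, so antibacterial activity need not be sixfold greater.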